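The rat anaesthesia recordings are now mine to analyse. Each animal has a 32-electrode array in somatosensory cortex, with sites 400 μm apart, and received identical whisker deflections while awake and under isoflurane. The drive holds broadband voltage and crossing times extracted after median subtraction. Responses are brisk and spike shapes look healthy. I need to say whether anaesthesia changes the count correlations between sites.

Before trusting those times, I need to know what crossed threshold. The median takes out only what the whole array shares. More local background can still trip several electrodes at once, and healthy shapes won't reveal it. If a tenth of the events were shared artifacts, a true correlation of 0.10 would read about 0.19. Background that changes with anaesthesia could then pass for my effect.

I will start with each pair's fraction of crossings within ±0.5 ms. Chance is roughly the partner's rate times 1 ms, or 2% at 20 spikes/s. If I am already there, whitening may add little. A widespread excess means I should whiten across channels before detecting anything, since dropping a few sites won't cure it.

I will high-pass at 300 Hz with a third-order Butterworth filter, forward and backward, remove dead channels and subtract the median. That gives X, channels by samples. From its covariance C = EΛEᵀ, I will build W = E(Λ + εI)^(−1/2)Eᵀ, with ε just large enough to stabilize tiny eigenvalues. This ZCA form keeps each output tied to its electrode.

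That first covariance includes spikes, and I want background alone. So I will mark events beyond 3σ in WX, re-estimate C from X without them, rebuild W and apply it to all of X.

Next I will detect negative crossings at 6σ of the whitened background, align them to their minima and inspect the shapes before settling on that threshold. I will discard deflections beyond 20σ and keep the lower of any two minima within 0.2 ms.

Support for this is only qualitative, so I will plot coincidences and correlations against distance for both pipelines in both states. Excess coincidences should mostly disappear while rates and shapes hold. If rates drop, I must match them, because lost spikes also reduce correlations. My report should note that pooling and drift can still raise correlations, and that whitening could distort real submillisecond synchrony.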